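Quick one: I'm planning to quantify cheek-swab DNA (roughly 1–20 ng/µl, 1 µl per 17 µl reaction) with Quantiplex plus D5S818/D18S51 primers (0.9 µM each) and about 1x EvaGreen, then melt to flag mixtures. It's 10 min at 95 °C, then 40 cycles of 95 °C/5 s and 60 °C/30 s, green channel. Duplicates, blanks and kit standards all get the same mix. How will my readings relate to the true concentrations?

If I imagine getting wrong concentrations despite tidy duplicates and a good standard curve, I first suspect the green channel. It will collect both the kit's FAM signal and EvaGreen fluorescence from every double-stranded product, including the two STRs. That will shift the Cq values, but the standards get the same shift. For a bias, I need swab DNA to generate a different signal per nanogram from standard DNA. The kit's multicopy target and both STRs all scale with human input, and allele length differences are small next to a doubling per cycle, so I expect little mismatch.

Next I look for signal that doesn't scale with input. EvaGreen will also report the kit's internal control amplicon and any primer dimers, and these could flatten the bottom of the curve. To matter for my samples, they would have to emerge within a few cycles of the human products. But 1 to 20 ng is roughly 300 to 6,000 haploid genomes, with many more copies of the kit target, so the human signal should lead comfortably. A five-cycle lead leaves only about a 3% contribution. I would expect this background mainly in the blanks and weakest standards, where a late green signal needn't mean contamination.

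Finally, swabs carry bacterial DNA that the standards lack, and EvaGreen binds it. That adds an essentially constant fluorescence, which baseline subtraction removes at these inputs. It would take an unusually heavy load to disturb the reaction.

I therefore expect the readings to track the true amplifiable human DNA concentrations across 1 to 20 ng/µl, within ordinary qPCR error and without a correction factor. I would fit only the linear part of the same-mix standard curve, dropping any low standards that approach the blanks, and dilute any sample reading above the top standard.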